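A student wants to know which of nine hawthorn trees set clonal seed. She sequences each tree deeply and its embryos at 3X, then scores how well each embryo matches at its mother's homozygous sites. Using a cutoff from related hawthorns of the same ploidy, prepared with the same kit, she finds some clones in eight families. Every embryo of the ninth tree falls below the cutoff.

**Is the ninth tree fully outcrossing?** She cannot tell yet. At low coverage, some genotypes mismatch even their own DNA enough to imitate paternal alleles, despite matching ploidy, depth and kit.

**What should she run?** She needs one to three fresh libraries of that tree's DNA, processed like the embryos at 3X. Downsampled deep reads would miss variation between libraries.

**How should she read them?** Embryos scoring like those replicates show no evidence of foreign alleles. Low replicates call for a separate cutoff, while normal ones support the borrowed cutoff.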